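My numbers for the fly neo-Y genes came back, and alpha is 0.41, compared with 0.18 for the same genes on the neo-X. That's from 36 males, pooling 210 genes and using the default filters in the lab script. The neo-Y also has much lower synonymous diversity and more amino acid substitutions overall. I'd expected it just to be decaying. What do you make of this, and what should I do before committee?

Decay is still my bet. Without recombination, selection weakens and harmful amino acid changes fix, which MK can count as adaptation. Low synonymous diversity fits either sweeps or background selection, and makes alpha noisy.

Before committee, I'd do the following:

1. Pull the four raw counts and bootstrap the difference by gene. It may include zero, even though linkage makes the interval optimistic.
2. Read the script's filters, then rerun with no frequency cutoff and at 5% and 15%. Dropping rare missense variants can inflate alpha. So can an upper cutoff, if sweeps drag harmful variants to high frequency. Compare 15–75% derived frequency with everything unfixed from 15% up. A drop fits hitchhiking, though competing beneficial mutations also cause one.
3. Check for neo-X reads mismapping, call the neo-Y as haploid, and assign substitutions to each branch using an outgroup.
4. Compare intact, expressed genes with broken or silenced ones. Similar alpha in dead genes argues strongly against adaptation.

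Present it as faster protein evolution consistent with degeneration, with adaptation unproven.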